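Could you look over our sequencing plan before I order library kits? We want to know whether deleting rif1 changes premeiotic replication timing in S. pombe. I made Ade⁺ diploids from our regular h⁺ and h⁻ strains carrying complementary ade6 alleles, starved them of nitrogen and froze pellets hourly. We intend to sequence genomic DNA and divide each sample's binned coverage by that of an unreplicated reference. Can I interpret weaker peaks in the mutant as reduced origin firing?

You could end up reporting weak origins when fewer cells had entered meiosis. Diploids selected through ade6 include cells that mate or express only one mating type. The latter should contribute unreplicated DNA that flattens your peaks, and extraction removes any chance of gating them out. I would collect new pellets as follows.

1. Delete rif1 in prototrophic mat1-P and mat1-M parents that both carry the switching-blocking H1Δ17 mutation. Link their mat1 alleles to natMX and hphMX respectively, reserving a third marker for rif1. Build a matching wild type.
2. Cross overnight on malt extract, then select on yeast extract with both drugs to require both alleles.
3. Grow fresh colonies from OD600 0.025 to 0.3–0.5 in amino-acid-free minimal sporulation medium with nitrogen. Wash three times and resuspend at 0.5 without nitrogen.
4. Before making libraries, verify that cells coexpress map3 and mam1 fluorescent reporters, and that wild type sporulates within a day without mating.

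Even these cultures may not be tightly synchronous, so use parallel DNA histograms to choose comparable samples.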